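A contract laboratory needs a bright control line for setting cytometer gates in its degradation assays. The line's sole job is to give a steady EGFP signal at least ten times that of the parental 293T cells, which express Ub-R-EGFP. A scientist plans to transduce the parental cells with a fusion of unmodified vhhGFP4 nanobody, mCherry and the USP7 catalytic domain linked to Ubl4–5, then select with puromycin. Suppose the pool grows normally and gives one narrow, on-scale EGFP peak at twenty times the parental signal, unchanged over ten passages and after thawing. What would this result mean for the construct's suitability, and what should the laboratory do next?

Your Ub-R-EGFP reporter is normally dim because ubiquitin cleavage exposes an N-terminal arginine that marks it for degradation. Recruiting USP7 could brighten it by removing the ubiquitin chains added afterwards. However, vhhGFP4 binding can itself enhance GFP fluorescence, and a bound fusion might also shield the reporter without any catalysis. Your result would not separate those contributions. That would matter if you were claiming targeted deubiquitination, but a gate is set on emitted light, and each of these mechanisms supplies real EGFP fluorescence.

A more relevant question is whether the brightness could be something other than EGFP. Mature mCherry contributes very little to a standard green detector under blue excitation, so spillover is an implausible source of a twentyfold increase. Stressed or enlarged cells can be more autofluorescent, but a shift this large in a normally growing pool does not fit that explanation. Detector saturation can make a broad population look deceptively tight, yet your peak is on scale.

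That leaves durability. A transduced pool can drift as integrations are silenced or faster-growing cells take over, and an overexpressed deubiquitinase could impose a fitness cost. Those problems would appear as slower growth, a dim shoulder or a declining signal. One narrow peak, unchanged through ten passages and a thaw, addresses them under the conditions in which you will use the cells. It also leaves little to gain from isolating clones. Because this is a separate control line, any effect of the fusion on its protein turnover does not carry into the cells being assayed.

This result would mean the construct is suitable, giving a stable signal at twice your required minimum. I am confident of that for gate setting, whichever mechanism produces the brightness. Bank the pool and put it into routine use as your bright control.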